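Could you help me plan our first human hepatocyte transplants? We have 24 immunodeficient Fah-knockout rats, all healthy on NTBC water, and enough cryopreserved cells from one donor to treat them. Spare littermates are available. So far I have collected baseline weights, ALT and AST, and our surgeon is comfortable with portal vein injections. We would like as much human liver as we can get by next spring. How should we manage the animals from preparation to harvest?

Your most important decision is to fix the dates of NTBC rescue in advance. The mouse practice of withdrawing the drug until weight falls tends to rescue rats too late, because they can die in roughly ten days and their weight does not reliably reflect liver damage. A reduced dose given continuously is also lethal within weeks, so the duration must be limited too.

Margins are narrow, so calibrate first in small groups of untransplanted littermates. Find a concentration that causes substantial injury while prolonging survival, starting around 0.2 mg/L. Then choose the longest phase tolerated repeatedly, judging by survival, ALT, AST and fibrosis. Seven days is the working value, and at nine you should expect to lose about half. Check by Ki67 staining that cycling induces host hepatocyte proliferation, roughly 3%, and that retrorsine suppresses it.

Unless calibration indicates otherwise, proceed as follows:

1. Maintain the rats on 5 mg/L NTBC in drinking water.
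2. Two weeks before surgery, give retrorsine at 30 mg/kg intraperitoneally to block host hepatocyte division.
3. One week before surgery, begin **7 days at 0.2 mg/L followed by 4 days at 5 mg/L**.
4. Deliver 2.5 million hepatocytes through the portal vein.
5. Repeat the 11-day cycle until harvest, giving staff dated water changes.
6. Use weight loss and clinical signs for early rescue or humane endpoints. Never prolong a low phase because a rat looks well.
7. Follow serum human albumin, and confirm engraftment as the human-marker-positive fraction of whole sections from three lobes.

Allow about seven months for good grafts to occupy roughly a third of the liver, and expect an occasional graft to stall. The evidence is limited and does not separate the effect of scheduling from those of dose and retrorsine, which makes your pilot especially valuable.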